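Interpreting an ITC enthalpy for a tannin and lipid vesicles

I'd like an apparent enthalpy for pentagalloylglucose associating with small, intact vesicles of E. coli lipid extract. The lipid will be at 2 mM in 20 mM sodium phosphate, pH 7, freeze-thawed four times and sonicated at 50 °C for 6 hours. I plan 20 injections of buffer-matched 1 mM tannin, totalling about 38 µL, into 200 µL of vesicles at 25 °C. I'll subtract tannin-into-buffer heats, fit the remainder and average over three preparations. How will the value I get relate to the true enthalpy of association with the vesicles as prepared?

Let's start with what six hours of warm sonication does besides shrinking vesicles. It could oxidise or hydrolyse lipid, but E. coli chains are mostly saturated, monounsaturated or cyclopropanated, and ester hydrolysis is slow near pH 7. We expect minor damage, and any change belongs to the vesicles as prepared.

Next, phosphate could contribute heat if binding exchanges protons. Its ionisation enthalpy is only about 4 kJ/mol, so fractional proton exchange adds little, and an apparent enthalpy includes it anyway.

Finally, the tannin could bridge vesicles, adding heat that our blank cannot remove. We finish at about one tannin per ten lipids, so some late clustering is plausible. However, the vesicles are anionic and repel each other in this dilute buffer, and early injections deliver only about one tannin per 200 lipids each. Bridging would need to rival binding heat at those low loadings to spoil the estimate, which seems unlikely.

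We should therefore get a fair estimate of the apparent association enthalpy for these vesicles, provided the curve bends enough to separate enthalpy from affinity. We would report it per mole of tannin bound, specifying the buffer, temperature and preparation, and leave any abrupt late heats out of a simple binding fit.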